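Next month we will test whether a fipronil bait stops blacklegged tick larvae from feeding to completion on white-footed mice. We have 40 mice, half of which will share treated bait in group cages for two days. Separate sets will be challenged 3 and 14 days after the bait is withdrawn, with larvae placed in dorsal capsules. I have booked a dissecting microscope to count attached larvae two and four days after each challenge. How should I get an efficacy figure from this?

Build the figure on the replete larvae you recover from each mouse. The drop between your two microscope counts tends to overstate efficacy. Many feeders are never seen, poisoned larvae remain fixed to the skin, and late attachers hide the departure of others. When protection is incomplete, the excess may be roughly ten to twenty percentage points. That size rests on little evidence, so compare both calculations on your own mice and do not use it as a correction.

1. At each challenge, put 40 larvae on each of ten treated mice and ten concurrent controls.
2. Move every mouse into its own wire cage above a water moat. Search the water twice daily from infestation through day 4, continuing while live larvae are feeding. Record flat and replete larvae separately.
3. Calculate efficacy as 100 × (C − T) / C, where C is the mean replete count per control mouse and T is the mean per treated mouse, including zeros.
4. Hold the replete larvae by mouse for about eight weeks, then recalculate with molted nymphs to capture later deaths.
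5. Use the mouse as the replicate, and state how many mice yielded any replete larvae. One that got little bait could produce every survivor.
6. Measure plasma fipronil sulfone in all treated mice, since shared bait conceals individual intake. Plot replete counts against concentration to locate the protective level.

Before trusting the result, confirm that every control produced replete larvae. Compare the fraction of applied larvae you can account for in each group, as unequal losses can distort the estimate. Keep your microscope booking to document larvae that died while attached, but treat that as supporting evidence. Your result will describe protection in capsules, and field efficacy will need its own test.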